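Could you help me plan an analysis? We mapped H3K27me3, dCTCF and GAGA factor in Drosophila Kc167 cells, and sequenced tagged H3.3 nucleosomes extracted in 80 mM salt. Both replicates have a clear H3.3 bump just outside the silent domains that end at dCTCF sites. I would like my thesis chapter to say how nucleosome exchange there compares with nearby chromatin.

Call the bump H3.3 enrichment, without suggesting faster exchange. Although the two agree genome-wide, existing labeling data point to locally slower turnover at dCTCF boundaries, and matching replicates cannot validate a proxy. That evidence comes from averages in one fly line, so test your cells by metabolically labeling new histones with CATCH-IT. Orient the dCTCF boundaries alike, average them separately, and compare labeling under the bump with its flanks, accounting for nucleosome occupancy. Let that comparison decide the direction. Include GAGA factor sites, where both signals should rise.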